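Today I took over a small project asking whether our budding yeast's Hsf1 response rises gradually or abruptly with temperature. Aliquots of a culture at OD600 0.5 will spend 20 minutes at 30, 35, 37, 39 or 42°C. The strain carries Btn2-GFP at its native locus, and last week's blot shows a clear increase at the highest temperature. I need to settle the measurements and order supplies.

Is Btn2-GFP enough? I would want a synthetic heat shock element reporter beside it if peroxide or an unfamiliar stress were involved, since a good heat response can coexist with blindness to other treatments. But every treated tube here contains growing cells that are simply being warmed, so one reporter will do.

I will order GFP and actin antibodies, divide each GFP/actin ratio by the 30°C value, and plot independent replicates against temperature. Published experience with such reporters is uneven, so I will check that the 42°C increase repeats in my hands.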